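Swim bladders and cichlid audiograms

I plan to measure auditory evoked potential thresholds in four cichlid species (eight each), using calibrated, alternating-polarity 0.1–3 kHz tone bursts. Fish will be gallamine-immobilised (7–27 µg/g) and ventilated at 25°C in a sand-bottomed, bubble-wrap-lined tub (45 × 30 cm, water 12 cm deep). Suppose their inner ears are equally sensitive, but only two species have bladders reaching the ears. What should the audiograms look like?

Otolith organs respond directly to particle motion, mainly at low frequencies. A swim bladder pulsates with sound pressure, and when it reaches the ears it passes that motion to them efficiently. With equally sensitive inner ears, the species should therefore separate mostly above a few hundred hertz, where direct stimulation becomes less effective.

Could speaker pickup or electrode vibration pass for a response in such a small tub? It would have to survive averaging, but these artefacts reverse with the stimulus and largely cancel when you alternate polarity. The neural response survives, with a characteristic component at twice the tone frequency, because oppositely oriented hair cells respond on opposite half-cycles. All four species also share the apparatus, so any small residue has no reason to follow bladder anatomy. Artefacts should not change the pattern.

Expect the four audiograms to lie fairly close together at 0.1–0.2 kHz and then split into two pairs. The species without the connection should hear best at roughly 0.1–0.3 kHz, with thresholds climbing steeply above that and responses probably disappearing around 0.7–1 kHz, or somewhat higher if their bladders are large. The two with bladders reaching the ears should have thresholds lower by roughly 20–40 dB at 0.5–1 kHz, and should keep responding, with declining sensitivity, to about 2–3 kHz.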